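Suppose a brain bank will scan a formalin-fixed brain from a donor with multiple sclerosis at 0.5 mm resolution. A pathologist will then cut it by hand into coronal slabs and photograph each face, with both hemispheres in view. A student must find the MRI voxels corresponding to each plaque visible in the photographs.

**Why won't affine alignment plus a 2D warp suffice?**
A hand-cut face generally corresponds to a curved surface in the scan. Warping within a plane cannot reach anatomy at another depth.

**How should each fit finish?**
After rigid, affine and in-plane stages, optimize in-plane and through-plane displacements together. Depth shifts sometimes reach 6.5 mm, so allow more than that.

**When is the fit acceptable?**
Overlay the photograph's gray-white boundary on the resampled MRI. If local mismatches persist, try separate hemisphere fits, blend them and recheck. If both sides and the midline agree, as is typical, keep the bilateral fit.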